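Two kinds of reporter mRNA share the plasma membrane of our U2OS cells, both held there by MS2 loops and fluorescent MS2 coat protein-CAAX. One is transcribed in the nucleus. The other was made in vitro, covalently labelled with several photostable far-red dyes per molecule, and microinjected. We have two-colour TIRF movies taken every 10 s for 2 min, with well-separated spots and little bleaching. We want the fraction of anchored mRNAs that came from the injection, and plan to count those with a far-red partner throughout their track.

Start with what produces a far-red spot. The chance of seeing one on an injected mRNA is the chance that the label is present, multiplied by the chance of detecting it.

When the label is a coat protein on a single stem-loop, the first factor can be well below one. Tandem PP7 coat protein stays only a few seconds in live cells before leaving and being replaced. Slow frames then miss visits, and a requirement for continuous colocalisation rejects good reporters.

Here the dyes are covalently attached to the RNA, so the first factor is one for every intact labelled molecule. The anchor channel draws on 24 or so loops in a typical reporter and only needs to stay trackable. Nothing in the far-red channel exchanges between frames, and the planned analysis is appropriate.

Register the channels, track the anchored spots, and count those with a co-moving far-red partner throughout. For each cell, calculate f = partnered tracks / all tracks. Use uninjected cells to estimate false positives, and check that spots are bright enough to detect reliably. The 10 s interval can stay.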